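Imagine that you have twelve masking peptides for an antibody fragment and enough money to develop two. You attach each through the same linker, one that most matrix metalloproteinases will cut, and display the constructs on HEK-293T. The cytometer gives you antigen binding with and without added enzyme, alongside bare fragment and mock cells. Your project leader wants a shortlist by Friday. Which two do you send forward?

Rank them straight away and you may throw out your best peptide, because even a perfect mask does nothing once it has been cut off. These cells make five matrix metalloproteinases, MMP-2, -11, -15, -16 and -17, and can expose nearly all your fragment before you add anything. Would marimastat rescue the ranking? It helps, but the activity it leaves could hide the differences you care about.

So ask for more time. Give each candidate a 3C linker of the same length. Those that still bind without enzyme have weak masks, and those that go quiet were probably being cut by the host. Retest the quiet ones, with their original linkers, in a sequenced clone that lacks all five genes and makes bare fragment normally.

Correct for expression, then divide undigested minus mock by bare minus mock. Shortlist the lowest values among candidates that recover binding on digestion.

The evidence here is narrow, and not every lab sees the same thing. Tag your masks and blot undigested samples for a lower, tagless band yourself.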